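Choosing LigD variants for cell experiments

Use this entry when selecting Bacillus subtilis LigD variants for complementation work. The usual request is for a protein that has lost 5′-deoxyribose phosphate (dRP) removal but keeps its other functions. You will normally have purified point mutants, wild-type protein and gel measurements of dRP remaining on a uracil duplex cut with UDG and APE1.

1. Check how the measurements were made. This substrate has a one-nucleotide gap, and even wild type shows release only after filling it. Without metal and nucleotide, every variant looks defective although Pol β works. With them, a polymerase defect can masquerade as a lyase defect.
2. Retest on a pre-filled nick, which bypasses synthesis. Pair the entire template with two adjoining strands, the downstream one carrying a 3′ label and a surplus, unpaired, 5′-phosphorylated deoxyuridine. Generate the dRP with UDG.
3. React 60 nM protein with 0.5–1 nM radiolabelled DNA for 30 minutes at 30°C, with and without 0.6 mM MnCl₂. Preserve the remaining dRP with 100 mM fresh NaBH₄ on ice before 20% urea-PAGE.
4. Divide all products (5′-phosphate, adenylated and ligated) by products plus remaining substrate, and correct against enzyme-free lanes. Otherwise, differences in sealing distort the ranking.
5. Shortlist variants that fail here yet still polymerise and ligate in separate assays. Include wild type on gapped and filled DNA, since only endpoint gels support the filling requirement.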